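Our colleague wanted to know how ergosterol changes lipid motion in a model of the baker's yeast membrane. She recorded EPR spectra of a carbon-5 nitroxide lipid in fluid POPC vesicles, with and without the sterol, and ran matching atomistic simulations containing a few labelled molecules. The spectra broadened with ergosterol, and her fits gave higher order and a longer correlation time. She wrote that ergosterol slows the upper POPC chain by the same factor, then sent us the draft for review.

The draft's conclusion needs a time measured on POPC itself, which her trajectories can supply. A label and its neighbours can respond differently to a sterol. In simulated fluid DPPC, cholesterol strongly orders the upper chain while barely changing its effective correlation time, although a nitroxide there slows about twofold.

Calculating the host time from its order would not repair the draft. A cone model with a fixed diffusion coefficient predicts faster relaxation in a narrower cone, but slower diffusion can cancel that gain. She should obtain order and time separately:

1. Define matching unit axes u. Use the normalised cross product of the two N–C bonds for the probe, and of the two C–H bonds at sn-2 carbon 5 for unlabelled POPC. A single C–H bond reports different motion and can suggest a speed-up.
2. Compute C(t) = ⟨P2(u(0)·u(t))⟩, where P2(x) = (3x² − 1)/2, averaging over molecules and time origins.
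3. Confirm that each curve reaches a plateau, and fit C(t) = (1 − S²)[w exp(−t/τ1) + (1 − w) exp(−t/τ2)] + S². Report the order parameter S and the effective time wτ1 + (1 − w)τ2.
4. Compare probe and host at every composition and temperature, without carrying a time conversion factor from one composition to another.
5. Predict spectra from the trajectories, adding probes until the line shape converges, and compare them with her recordings. Agreement validates the probe's motion. Host times need separate evidence, such as NMR relaxation.

The DPPC pattern rests on limited simulations, does not extend to the gel phase, and has mixed support from other laboratories. She should treat higher order with little change in time as a starting expectation, and let her own POPC curves decide whether it holds for ergosterol.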